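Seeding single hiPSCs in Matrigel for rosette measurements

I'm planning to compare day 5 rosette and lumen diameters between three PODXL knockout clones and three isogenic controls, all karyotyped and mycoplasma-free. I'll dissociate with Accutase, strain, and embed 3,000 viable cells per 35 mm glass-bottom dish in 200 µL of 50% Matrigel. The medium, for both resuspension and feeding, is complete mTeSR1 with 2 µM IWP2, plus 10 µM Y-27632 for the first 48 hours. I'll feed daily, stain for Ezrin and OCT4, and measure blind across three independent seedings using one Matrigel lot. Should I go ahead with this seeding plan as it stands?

Your readout depends on each rosette growing independently, so I started with spacing. Three thousand cells in 200 µL is 15 per microlitre, which puts neighbours a few hundred micrometres apart. Only a fraction will survive, and day 5 structures should usually be much smaller than that gap, so fusion ought to be uncommon while still leaving plenty to measure. Half-strength Matrigel is typically around 4 to 5 mg/mL protein, enough to set. It brings growth factors along with its laminin, but a single lot gives all six clones the same mixture.

The medium has one quirk. mTeSR1 contains lithium chloride, which inhibits GSK3 downstream of the Wnt secretion step that IWP2 blocks, so you cannot assume the pathway is completely off. That would be relevant if you were claiming that lumens form without Wnt signalling. Here, though, the lithium is only about 1 mM, a weak stimulus in a formulation that routinely maintains pluripotency, and both genotypes receive it. Your OCT4 stain would also reveal any substantial differentiation.

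Y-27632 is the ingredient closest to your biology, because ROCK affects apical contractility and lumen opening, while podocalyxin connects to actin through ezrin. It could influence the size of an early difference. However, dissociated hiPSCs survive poorly without it, exposure is matched, and you allow three days after withdrawal before measuring. Shortening the treatment would mostly buy you more death and stronger selection among survivors.

I also wondered whether losing podocalyxin would make Ezrin an unreliable outline. Its apical signal may weaken, but ezrin has other membrane partners, and the ring of OCT4-positive nuclei lets you identify a rosette independently of it. An open cavity should remain recognisable, and a tiny or absent one is a plausible result of this knockout.

Yes, go ahead as written. With three clones per genotype, independent seedings and blind measurement, I am confident this is a sound way to make the comparison, and I see nothing that justifies another pilot.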